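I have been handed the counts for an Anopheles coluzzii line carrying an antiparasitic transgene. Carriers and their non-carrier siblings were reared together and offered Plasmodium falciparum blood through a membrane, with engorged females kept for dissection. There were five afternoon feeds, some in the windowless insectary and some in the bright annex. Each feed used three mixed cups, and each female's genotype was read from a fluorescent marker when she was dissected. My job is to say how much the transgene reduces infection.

The usual approach is to compare engorged females fed at the same hour, and its flaw is that it leaves lighting uncontrolled. In this species, darkness from a few hours before the meal until the next morning raises both the proportion infected and the oocyst count, even when meals are similar in size. If non-carriers had been kept dark while carriers sat in the annex, I could be crediting the transgene with a difference caused by light.

That cannot have happened here. Both genotypes lived in the same cups and were only told apart at dissection, so every carrier had the same lighting as the siblings beside her. The rooms may shift infection between feeds, but my comparison is made within cups. I can analyse this as usual.

First, I will tabulate the number dissected, the prevalence and the mean oocyst count by genotype, cup and feed. Non-carriers are my controls, and I want to see at least 50% of them infected, with at least five oocysts per midgut. I will flag any feed that falls short, because it says less about blocking.

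Second, I will fit a binomial model to infection status and a negative binomial model to the counts. Genotype will be fixed, while feed and cup within feed will be random. I will add zero inflation only if there are more empty midguts than the count model can explain.

Third, I will plot the genotype difference for each feed, to see whether a single day is driving the answer.

Finally, I will calculate 100 × (1 − carrier/non-carrier), once for prevalence and once for mean count. I need both because prevalence can barely move in heavy infections even when counts fall substantially. The report will give these two efficacies, their confidence intervals and the non-carrier infection levels. No lighting correction or repeat feed is needed.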